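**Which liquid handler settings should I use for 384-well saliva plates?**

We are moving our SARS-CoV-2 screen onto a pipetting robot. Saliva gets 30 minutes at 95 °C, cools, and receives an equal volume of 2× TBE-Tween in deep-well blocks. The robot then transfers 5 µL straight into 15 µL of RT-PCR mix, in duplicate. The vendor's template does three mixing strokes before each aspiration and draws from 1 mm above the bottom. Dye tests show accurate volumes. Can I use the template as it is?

**Best answer**

Turn off those mixing strokes and raise the tips. Your template collects saliva particulates, which probably inhibit the reaction and can delay the threshold cycle (Ct) enough to hide positives. Dye tests cannot reveal that.

Mix once when adding buffer, park the block in its final deck position, and program a pause of at least five minutes. Aspirate gently from the upper liquid, with no mixing between duplicates. If the block gets jolted, restart the pause.

Not every lab sees a benefit, so test both programs. Add inactivated virus to a few dozen unpooled negative salivas before heating, at roughly a million genome copies per mL, and run replicates. Compare detection rates and the delay, meaning observed minus expected Ct. At full efficiency, apparent loss is 2 raised to that delay, so seven cycles is over a hundredfold.

Some settled specimens will still lose viral signal with perfectly normal RNase P. When a negative conflicts with symptoms, or a spiked aliquot fails, extract RNA or request a swab.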